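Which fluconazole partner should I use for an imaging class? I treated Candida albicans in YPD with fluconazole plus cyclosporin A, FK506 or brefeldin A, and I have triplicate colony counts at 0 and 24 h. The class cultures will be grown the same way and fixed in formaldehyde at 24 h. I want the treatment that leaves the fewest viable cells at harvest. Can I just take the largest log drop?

Yes. Early counts mislead when they are used to predict lasting killing, because survivors of fluconazole plus cyclosporin A can resume growth over the next two days. That question calls for viable counts at 72 h. Your cells go into fixative at 24 h, so they have no chance to recover, and you have already measured the moment that matters.

Calculate log₁₀(CFU at 0 h) − log₁₀(CFU at 24 h) for each replicate and choose the highest mean. If the leaders differ by less than the replicate scatter, use whichever is more convenient.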